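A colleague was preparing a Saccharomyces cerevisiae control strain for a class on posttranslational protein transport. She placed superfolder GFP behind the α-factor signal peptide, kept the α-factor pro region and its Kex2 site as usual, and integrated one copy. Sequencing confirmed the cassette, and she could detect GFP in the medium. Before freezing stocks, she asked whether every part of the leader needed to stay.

She should keep it intact. The pro region becomes dispensable for this GFP behind the cotranslational Ost1 signal, where it lowers yield and increases Vps10-dependent vacuolar loss in wild-type S. cerevisiae. Her signal peptide, however, comes from α-factor and acts posttranslationally, as the class requires. Here the pro region helps GFP enter the endoplasmic reticulum, and trimming it would strand more in the cytosol. Because laboratories report mixed outcomes, she should verify band size and yield before freezing. Producing another protein would warrant comparing Ost1 alone, Ost1 plus pro and her complete leader.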